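**Sugar budgets in stirred reactors**

A microscopist who sees a voltage sensor neatly outlining a cell naturally assumes that all its light comes from the surface. At the second excitation wavelength, however, internal compartments glow too, probably because they are acidic. Whole-cell measurements count that light as membrane signal and give the wrong voltage.

A biochemist may likewise attribute all the ATP extracted from a protein to the ATP just added. Yet purified protein can arrive carrying some, probably from the bacteria that made it, so binding reads high. Each total has an extra contributor that a blank without sensor or protein cannot show.

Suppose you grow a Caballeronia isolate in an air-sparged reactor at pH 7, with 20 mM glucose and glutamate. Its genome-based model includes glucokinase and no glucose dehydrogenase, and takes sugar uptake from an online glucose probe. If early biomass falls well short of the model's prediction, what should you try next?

Before adjusting the model, examine its input. Glucose loss is another total assigned to one source. Uptake corresponds to the surface light or newly bound ATP, and conversion to extracellular gluconate would be the extra contributor, absent from a sterile reactor. The model would then be building biomass from carbon that the cells have not consumed.

An unannotated enzyme may still be at work. Burkholderia with no assigned glucose dehydrogenase can leave 30–90% of its glucose in the medium as gluconate for later use. Whether Caballeronia does so must be measured. Unlike the protein's initial ATP, this contribution rises and falls, so one baseline cannot correct it.

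1. Collect uninoculated medium and cell-free samples through stationary phase, most often near glucose depletion.
2. Quantify glucose and gluconate, and check for 2-ketogluconate.
3. Sum their concentrations at each time.
4. Give the model the decline in that sum as net uptake, multiplying by six for carbon.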